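A bacterial surfactant carrying one sugar can register faintly in a mass spectrometer as carrying two. Sugar shed during ionization probably sticks to intact molecules, so the instrument lists a compound that the extract need not contain.

In fly testes, a stain that distinguishes chromosome copies relies on digesting only a chemically marked DNA strand. Strongly acidic fixative gives signal even without the mark, probably by nicking the DNA. Both procedures manufacture something that passes for part of the specimen.

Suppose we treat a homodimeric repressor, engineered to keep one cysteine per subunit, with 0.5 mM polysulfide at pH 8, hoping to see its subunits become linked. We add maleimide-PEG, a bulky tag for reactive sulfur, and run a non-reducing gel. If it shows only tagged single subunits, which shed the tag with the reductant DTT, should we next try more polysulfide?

Between the reaction and the gel lies a second reaction, trusted merely to report on the first. Such steps can rearrange fragile molecules. Tagging occupies the position of ionization or fixation, and the vulnerable material is the link between subunits, probably a short chain of sulfur atoms. In at least one such repressor the link can be lost during tagging, so a sample made entirely of covalent dimers can appear as tagged monomers. We would abandon a successful crosslinking and report a persulfide, a cysteine bearing one extra sulfur.

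The removable tag supports sulfur incorporation, but cannot reveal the protein's earlier form. Unlike the fixative, this step has no established gentler recipe, so keep the polysulfide dose and split the treated sample three ways. Leave one portion untagged, give one 1–5 mM maleimide-PEG, and give one the tag followed by excess DTT. Run them together, unboiled, on a non-reducing gel, and judge crosslinking from the untagged lane.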